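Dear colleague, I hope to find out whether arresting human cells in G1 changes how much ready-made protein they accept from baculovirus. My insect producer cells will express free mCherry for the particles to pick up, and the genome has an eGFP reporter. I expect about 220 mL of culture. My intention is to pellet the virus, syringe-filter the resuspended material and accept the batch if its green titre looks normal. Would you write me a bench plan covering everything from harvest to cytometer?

Please make one change, and take out the syringe filtration after pelleting. With passively loaded mCherry, filtering concentrated baculovirus cuts protein delivery severely and leaves the reporter-gene titre almost intact. Your acceptance test would approve a batch that had lost much of the very activity you want to study.

Here is the plan I would follow.

1. Have sterile tubes and ice-cold sterile PBS, pH 7.4, ready before you harvest.

2. Remove cells and debris with a 10-minute spin at 4,000 × g.

3. Run the supernatant through a 0.45 µm PVDF membrane while it is still dilute. Whether this costs some cargo is unsettled, but virus prepared this way delivers both protein and DNA well.

4. From here on, open the material only in the cabinet and use sterile equipment. There will be no later filter to catch a contaminant.

5. Divide the filtrate among six ultracentrifuge tubes, at 35–38 mL each, and spin for 90 minutes at 80,000 × g.

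6. Take up each pellet in 1 mL of the cold PBS and combine them. This is your finished stock. Do not filter it, even through a wider pore or with gentle pressure, as no membrane or flow rate is known to avoid the loss.

7. Give arrested and cycling cultures the same non-saturating dose per cell. Include untreated wells of each to set the background, and plate enough wells for two harvests.

8. Collect the first set at a fixed time between 4 and 8 hours, when mCherry peaks, and measure red fluorescence by flow cytometry. Collect the second at 24 hours for eGFP.

The green reading tells you how well the gene arrived, and the red reading tells you how well the protein did. Accept the unfiltered batch on both signals in the cycling cells, and answer your G1 question by comparing background-subtracted mCherry between the two cultures at six hours.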